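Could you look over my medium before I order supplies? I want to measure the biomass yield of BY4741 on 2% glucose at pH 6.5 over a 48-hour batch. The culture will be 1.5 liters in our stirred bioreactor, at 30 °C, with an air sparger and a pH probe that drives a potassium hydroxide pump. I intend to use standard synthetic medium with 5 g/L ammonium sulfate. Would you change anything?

Your yield will come from cells that release acid as they take up ammonium. In a flask, that acid accumulates and brings the medium to about pH 3.5 within two days. There I would use 2.5 g/L each of ammonium sulfate and urea with one-tenth-strength citrate-phosphate, which limits the fall without slowing growth.

Your probe and pump, however, will neutralize the acid as it forms, so you need neither urea nor added buffer. Calibrate the probe, set the controller to 6.5, and go ahead with your standard ammonium medium.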